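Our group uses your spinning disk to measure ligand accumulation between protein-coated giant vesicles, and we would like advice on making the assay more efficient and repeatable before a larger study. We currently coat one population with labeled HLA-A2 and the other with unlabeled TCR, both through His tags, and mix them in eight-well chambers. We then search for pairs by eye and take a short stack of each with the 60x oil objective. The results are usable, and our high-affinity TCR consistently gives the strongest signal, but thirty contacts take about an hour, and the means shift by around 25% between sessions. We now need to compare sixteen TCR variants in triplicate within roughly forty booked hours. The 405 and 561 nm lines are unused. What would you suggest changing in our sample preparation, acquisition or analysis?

I would identify both partners in every contact, automate contact finding and put a reference TCR in every well. Refolded, labeled class I MHC can bind itself between nickel vesicles, so bright HLA/HLA contacts may be skewing your means. Your 48 samples allow only 50 minutes each, so aim for about 20, leaving time for setup and repeats.

1. Use the spare channels to identify vesicles. Mark test TCR vesicles with about 0.1 mol% rhodamine-PE (561 nm) and reference vesicles with a 405 nm lipid dye. Check bleed-through and swap the dyes once.
2. Coat populations separately, wash, and mix just before use. His-tagged proteins can migrate between vesicles, so use His10 tags if available and check that uncoated nickel vesicles stay nonadhesive. If they don't, put the reference in a neighboring well.
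3. Standardize lipid amount, protein concentration and incubation time. Match osmolarities within about 5 mOsm, since membrane tension affects contact size. Check each variant's loading on a spare aliquot with a fluorescent antibody against the constant domain.
4. Settle sucrose-filled vesicles in glucose-containing buffer, densely enough to give several pairs per field. Run one time course to find the plateau, then stagger mixing to match imaging.
5. Acquire tiled fields at 60x with focus lock, using five to seven planes 1 µm apart around the equators and fixed exposures. If pairs are sparse, prescan at 20x and revisit their coordinates.
6. Select HLA/TCR contacts automatically using the lipid channels, since searching by eye favors bright ones. After background and flat-field correction, divide contact HLA intensity by the same vesicle's free rim in a single plane, excluding its other contacts. Record contact size and the fraction of touching pairs that adhere. Score HLA/HLA contacts separately.
7. Express enrichment above one relative to the reference. Run all sixteen variants plus a nonbinding control and HLA vesicles alone on each of three days, with fresh vesicles and randomized order, and treat days as your replicates. For HLA alone, divide contact intensity by the sum of both free rims. Values above one indicate self-binding, which is no reason to discard the batch.

First, spend about four hours piloting strong, weak and nonbinding TCRs across two days. If the strong variants plateau together, lower the TCR density to separate them.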